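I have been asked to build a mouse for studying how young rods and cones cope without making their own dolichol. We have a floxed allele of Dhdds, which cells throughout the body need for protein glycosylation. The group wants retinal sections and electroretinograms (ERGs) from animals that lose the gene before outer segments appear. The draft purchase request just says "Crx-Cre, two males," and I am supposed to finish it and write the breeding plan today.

That request needs a construct name. The 12-kb Crx promoter transgene also recombines in the retinal pigment epithelium (RPE) and parts of the brain. Those tissues need dolichol too, so I could get whorled retinas in stunted pups and wrongly blame the photoreceptors. I will specify the 219-kb bacterial artificial chromosome line, BAC-Crx-Cre, which has no detectable RPE recombination.

My plan runs as follows.

1. I will have the supplier confirm the construct before shipping.
2. I will cross the line to a tdTomato reporter and look for labeled photoreceptors beside unlabeled RPE. Bipolar cells express Crx, so I will inspect them too.
3. I will mate Cre-positive flox/+ mice with flox/flox mice. If the loci are unlinked, a quarter of the pups should be knockouts and a quarter Cre-negative flox/flox controls. Should knockouts prove fertile, mating them to flox/flox mice gives half of each.
4. I will confirm protein loss by staining sections, since the inner retina could hide it on a whole-retina blot.
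5. At postnatal day 9 (P9), I will assess layering by histology and examine basal bodies, connecting cilia, and nascent discs by electron microscopy.
6. I will record ERGs near P15 and section again near P17. By four weeks, a flat trace might only mean that the cells have died.

I cannot count on the ERG to warn me about the driver, because photoreceptor deletion could ruin the response with either line. Healthy heterozygotes will not reassure me either, as one good allele can conceal deletion elsewhere.

The case for this choice rests on one gene pair, and RPE loss is only a plausible explanation for whorls. I will therefore weigh the pups and check their teeth. If I see poor growth, malocclusion, or whorls, I will look for recombination outside the neural retina before interpreting anything.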